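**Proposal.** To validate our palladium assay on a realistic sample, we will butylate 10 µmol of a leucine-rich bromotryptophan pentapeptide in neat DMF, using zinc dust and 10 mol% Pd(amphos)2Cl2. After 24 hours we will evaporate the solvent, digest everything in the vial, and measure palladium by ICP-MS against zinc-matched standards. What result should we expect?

**Review.** Interference from so much zinc would be the usual objection, but the matched standards allow for it. More striking is the use of a hydrophobic reactant in a solvent that may not dissolve it. Undissolved material couples sluggishly, probably leaving more room for side reactions. Peptides of this kind often stall and debrominate in neat DMF, which is why preparative runs are better started in 3:2 DMF/DMSO.

That may well happen here, but it can mislead only a measurement that depends on the peptide's fate. You are digesting the entire contents, and the vial holds the same palladium whether the coupling succeeds or fails.

Keep the neat DMF and proceed as written. Ten mol% of 10 µmol is 1 µmol, so expect about 106 µg of palladium at full recovery, and judge the assay against the amount of catalyst actually added.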